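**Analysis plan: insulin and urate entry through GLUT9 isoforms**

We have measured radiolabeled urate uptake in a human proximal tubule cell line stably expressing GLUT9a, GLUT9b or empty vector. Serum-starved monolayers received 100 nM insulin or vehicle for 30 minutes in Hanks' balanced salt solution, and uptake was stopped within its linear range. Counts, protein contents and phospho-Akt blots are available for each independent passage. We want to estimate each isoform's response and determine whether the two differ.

Insulin responses mediated by the Xenopus oocyte's own receptor are blunted by extracellular potassium, even at 2 mM. In that system, ordinary saline can hide stimulation and misorder isoforms, which justifies treating and assaying in an isotonic medium without potassium. Our measurements come from human cells signaling through human receptors, so that reason for changing the buffer does not apply. We will analyze the data as collected in Hanks' solution.

Counts will be converted to urate uptake per milligram of protein per minute. Within each passage, we will average replicate wells and subtract the empty-vector value for the same treatment. Passage will be the unit of replication.

We will fit log net uptake with isoform, insulin and their interaction as fixed effects and passage as a block. The interaction will test whether the fold responses differ. Basal uptake, fold changes and absolute gains will be presented with 95% confidence intervals.

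The phospho-Akt blots will establish whether insulin signaled. If it did, a narrow interval around no change will be read as little or no regulation under these conditions.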